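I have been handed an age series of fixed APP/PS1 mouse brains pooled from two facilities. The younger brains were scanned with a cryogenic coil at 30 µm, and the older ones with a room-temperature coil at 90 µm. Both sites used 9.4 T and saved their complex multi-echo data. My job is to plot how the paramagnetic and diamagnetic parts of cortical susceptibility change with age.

My older brains also have bigger voxels. I cannot assume that cancellation merely weakens both components: with DECOMPOSE-QSM, coarsening such cortex raises the paramagnetic mean and lowers the diamagnetic magnitude, which could pass for iron accumulating with age. I will crop the younger brains' k-space to 90 µm at the same field of view, then redo everything from unwrapping through decomposition, holding physical kernel sizes constant. Smoothing finished maps would miss reconstruction bias. I will plot only matched-resolution values, noting that facility remains confounded with age.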